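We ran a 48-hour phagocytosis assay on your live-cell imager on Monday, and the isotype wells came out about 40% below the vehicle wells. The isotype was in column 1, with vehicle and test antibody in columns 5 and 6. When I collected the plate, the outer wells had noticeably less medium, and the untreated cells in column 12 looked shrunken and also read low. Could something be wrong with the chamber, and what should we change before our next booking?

This looks most like evaporation from the edge of the plate. Medium loss concentrates salts and stresses cells, which explains why both column 1 and the untreated cells in column 12 read low. The 40% drop therefore can't be attributed to the isotype, and comparing your test antibody with those wells would exaggerate its effect. The comparison with vehicle in columns 5 and 6 should still be usable if you leave out rows A and H.

The chamber could have contributed, although outer wells can dry over 48 hours even when it's working properly. The likeliest fault would be a low water reservoir, followed by a poor seal or excessive dry gas flow. Before your next booking, ask us to check those, along with any logs from Monday and whether other users saw drying. Loss confined to the perimeter suggests an ordinary edge effect, while loss from central wells too, or mainly on one side, points towards the chamber or a badly seated lid.

Your existing images offer a quick check. If the outer wells tracked the inner ones for the first few hours and then fell away, that supports evaporation, and the early points may give you a provisional isotype comparison. If they were low from the start, check the starting cell counts for uneven seeding.

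Next time, assuming a 96-well plate, use only the inner 60 wells with 200 µL of medium each, and fill the perimeter with 200 to 300 µL of sterile PBS. Spread every treatment across rows and columns so that position can't mimic an effect. Let freshly seeded cells settle for 20 minutes at room temperature, and make sure the reservoir is full and the chamber equilibrated before loading.

If the inner wells still lose volume, use a moated plate or an imaging-compatible, gas-permeable seal, or stop at 24 hours. Only if the isotype still reads low in the new layout would I suspect the reagent, starting with azide in its buffer.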